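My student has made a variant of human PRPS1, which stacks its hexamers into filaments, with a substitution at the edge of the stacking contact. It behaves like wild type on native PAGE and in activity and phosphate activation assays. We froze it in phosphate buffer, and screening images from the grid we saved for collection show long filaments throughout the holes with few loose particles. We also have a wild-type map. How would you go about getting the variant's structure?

The standard route is filament tracing followed by helical refinement, and its weakness is that it ignores unassembled protein. That matters when an interface variant is assumed to polymerize on the strength of gels and activity, since both can look normal while the grid holds mostly free building blocks. You have already seen long filaments dominating the very grid you will collect from. The concern does not apply, so proceed in the ordinary way.

1. Collect from the saved grid, choosing holes with thin ice and well-separated filaments. Avoid bundles and heavily crossed regions.

2. Run motion correction and CTF estimation, and discard images with poor fits, crystalline ice or contamination.

3. Trace filaments using the width from your wild-type map. Check the traces by eye on a handful of micrographs before running the full set.

4. Extract overlapping segments, stepping by about one hexamer, in a box spanning roughly three hexamers. Keep segments from any one filament in the same half-set so that overlap does not inflate the resolution estimate.

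5. Perform reference-free 2D classification and retain the classes with clear, ordered stacking.

6. Refine from an ab initio volume or a strongly low-pass-filtered wild-type map. Use the wild-type rise and twist as starting values and allow them to refine, because a substitution at the contact may alter the geometry.

7. If bending blurs the ends of the segments, refine locally with a mask around the central hexamer, and then around the junction between two hexamers.

8. Assess the half-map correlation and local resolution, build the model, and compare the substituted site with wild type.

There is no need to delay collection for melting experiments or to build a separate workflow for free hexamers. If you later add a ligand or change the buffer, check solubility and screen that sample as you did this one.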